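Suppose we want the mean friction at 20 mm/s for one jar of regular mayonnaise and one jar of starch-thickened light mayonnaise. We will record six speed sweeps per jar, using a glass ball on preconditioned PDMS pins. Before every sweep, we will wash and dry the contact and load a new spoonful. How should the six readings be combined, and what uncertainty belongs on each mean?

Write each reading as x = m(k) + e, where m(k) is the jar's mean on a loading's kth sweep and e is random error. When some thickened mayonnaises are swept repeatedly, m(k) falls with k, proportionally more in light products, so averaging over k blurs their difference from regular ones.

Here, every sweep starts with fresh sample on cleaned surfaces. Thus k = 1 throughout, and all six readings estimate m(1). Take their ordinary mean, and report its standard error as s/√6, where s is their standard deviation.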